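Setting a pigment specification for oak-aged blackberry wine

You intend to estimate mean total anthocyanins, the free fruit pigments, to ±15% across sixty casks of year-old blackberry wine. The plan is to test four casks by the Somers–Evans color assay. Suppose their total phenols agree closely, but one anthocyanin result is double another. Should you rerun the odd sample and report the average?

A rerun cannot show whether four casks are enough. In low-anthocyanin Touriga Franca grape wine kept a year in new French oak, Somers–Evans anthocyanins vary between barrels by roughly 30–50% of the mean, about ten times more than total phenols. If blackberry wine behaves likewise, four casks will miss your target badly.

Draw twice from each of six matched casks. Assay in triplicate, putting each cask's draws on different days. Also measure those samples by liquid chromatography or the pH-differential assay. Calculate each assay's between-cask CV (100 × standard deviation/mean).

- If Somers–Evans gives about 10% or less, keep it and use about five casks.
- If it is higher and paired draws differ as much as casks, fix handling and daily assay consistency, then repeat.
- If draws agree and only Somers–Evans scatters, try the other assay first.
- If draws agree and both scatter, add casks.

For 95% confidence, solve n = (t × CV/15)², using Student's t at n − 1 degrees of freedom, and sample that many casks.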